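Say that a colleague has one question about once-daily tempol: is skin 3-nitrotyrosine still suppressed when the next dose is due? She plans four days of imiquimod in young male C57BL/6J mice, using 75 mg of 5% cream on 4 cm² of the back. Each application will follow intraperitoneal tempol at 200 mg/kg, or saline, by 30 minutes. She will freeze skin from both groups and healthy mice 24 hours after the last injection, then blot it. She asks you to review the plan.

Data like these arise when skin is frozen at a chosen moment, its proteins are separated, and an antibody reports the 3-nitrotyrosine signal across each lane. Each value describes the tissue at the time it was taken.

That becomes a problem when next-day skin is used to ask whether tempol affects the marker at all. Under this regimen the signal dips within 30 minutes and regains diseased levels by 24 hours, although daily treatment reduces macrophage influx and discomfort. Detecting the dip requires early collection.

Her question, however, concerns the moment when another dose is due. That is 24 hours after injection, exactly when she plans to collect, and her saline mice share the schedule. A 30-minute group would not help answer it.

She should go ahead as written, divide whole-lane intensity by GAPDH, and report the difference between tempol and saline with its confidence interval. If both groups are similarly raised above healthy skin, as expected, she should conclude that suppression does not last until the next daily dose.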